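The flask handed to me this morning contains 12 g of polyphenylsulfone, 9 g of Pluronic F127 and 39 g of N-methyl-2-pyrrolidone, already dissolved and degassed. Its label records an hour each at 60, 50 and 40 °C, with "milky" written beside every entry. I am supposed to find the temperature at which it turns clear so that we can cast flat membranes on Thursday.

Entries like these arise because 20 wt.% polyphenylsulfone with 15 wt.% F127 is two-phase from 20 °C until the solvent boils. Heat favours separation, so no warm hold will work. I will put the sealed flask at about −16 °C on Wednesday, with overnight as my guess at an unestablished hold time. On Thursday it can reach room temperature unaided, and once it is clear and smooth I will cast straight away. It will be metastable, usable only because demixing is slow to restart, so I will keep it away from heat.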